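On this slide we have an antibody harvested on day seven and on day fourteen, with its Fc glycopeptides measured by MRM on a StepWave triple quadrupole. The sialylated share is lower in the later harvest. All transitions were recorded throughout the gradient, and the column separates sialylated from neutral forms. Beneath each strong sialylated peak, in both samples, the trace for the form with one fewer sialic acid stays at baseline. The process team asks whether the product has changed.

When would we blame the instrument for a result like this? We would do so when sialic acid falls off in the source, which desolvation heat and gas can cause even while a cone ramp looks flat. But that loss happens after the column, so its product has to appear at the parent's retention time.

Now look beneath the parents. We were recording the smaller forms there, the parents are strong, and we see only baseline. The fragment area divided by fragment plus parent area is effectively zero. That is direct evidence that this source is already gentle enough, and we have no reason to redesign its settings.

So we proceed normally. Integrate each glycoform at its own retention time, multiply by the assay's usual response factor, and divide by the sum of the corrected areas. Add up the sialylated fractions and compare the two days across replicate cultures. If the gap exceeds the normal scatter, tell the team that the later harvest really is less sialylated.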